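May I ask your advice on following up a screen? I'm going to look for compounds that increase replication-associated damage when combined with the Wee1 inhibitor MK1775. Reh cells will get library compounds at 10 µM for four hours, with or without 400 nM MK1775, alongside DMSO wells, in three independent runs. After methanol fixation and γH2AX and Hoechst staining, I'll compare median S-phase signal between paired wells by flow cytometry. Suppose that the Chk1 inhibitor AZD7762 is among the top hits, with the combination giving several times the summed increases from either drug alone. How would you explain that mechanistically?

I'll start with what γH2AX reports, which is ATR, ATM and DNA-PK activity at stressed forks or DNA breaks. Apoptosis also produces it, and Reh cells can die readily. But moving the median would take a large share of the S-phase population, and after only four hours, replication damage is the likelier source. Even if death follows, the single-drug wells show that the combination drives it. With independent drug effects, I would expect roughly the summed signal, far below what you describe.

Then I wonder about the target, since AZD7762 inhibits Chk2 about as well as Chk1, and probably other kinases at 10 µM. For Chk2 to explain this, it would have to be a major restraint on replication. It mainly acts downstream of existing breaks, and losing it has little effect on origin firing, whereas Chk1 is essential for that control. I would expect only a minor contribution.

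So I would explain the synergy as the loss of two complementary brakes. Wee1 inhibition reduces inhibitory phosphorylation of CDK1 and CDK2, promoting unscheduled origin firing. The resulting stress activates ATR and Chk1, which contain the damage by suppressing CDC25A, limiting CDC45 loading and protecting forks. Inhibiting Chk1 removes that compensation. Excess forks then deplete nucleotides and RPA, stall, and are cut by nucleases such as MUS81, giving a disproportionate γH2AX rise.

To confirm this, I would try roughly 100 nM AZD7762 and a more selective Chk1 inhibitor, expecting increased chromatin-bound CDC45 and suppression of the damage by CDK or CDC7 inhibition.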